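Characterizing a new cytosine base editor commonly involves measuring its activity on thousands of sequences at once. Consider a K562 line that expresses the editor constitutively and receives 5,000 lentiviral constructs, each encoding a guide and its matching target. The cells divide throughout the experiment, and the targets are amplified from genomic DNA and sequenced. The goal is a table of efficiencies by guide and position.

The quality of this table depends heavily on culture age. Editing first accumulates, but from about three weeks it can decrease while replicates grow less alike. No edit needs to be reversed for this to happen, since faster growth of low-activity cells is sufficient. Large populations remain subject to such selection.

Establish two or more independent infections at approximately 800 cells per construct. Days 10, 14 and 17 supply the principal samples, days 3 and 6 trace the rise, and days 21 and 27 expose any decline. Among guides with at least 100 reads in every compared sample, calculate mean C-to-T editing at positions 4–8 for each day. Choose successive days with near-maximal editing and strong correlations between replicates and neighboring days.

Within each replicate, sum counts over those days for each guide and position:

Efficiency = edited reads / (total reads × correctly paired fraction).

The last term corrects for recombination and comes from sequencing guides with their targets in an early sample. Merge replicates after checking correlation and mean squared differences.

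Evidence for this schedule is confined to one cell line, and later harvests that prove stable should be retained. It is untested for inducible or adenine editors and does not apply to transient delivery.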